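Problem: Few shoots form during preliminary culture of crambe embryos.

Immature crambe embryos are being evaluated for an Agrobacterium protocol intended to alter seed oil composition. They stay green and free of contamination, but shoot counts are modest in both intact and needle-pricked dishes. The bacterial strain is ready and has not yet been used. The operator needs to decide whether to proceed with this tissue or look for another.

Action: Test pricking followed immediately by real inoculation before rejecting the tissue.

1. Divide one batch among untreated, pricked, inoculated, and pricked plus inoculated treatments, using three or more dishes of 20 each. Fill the last treatment first if embryos are scarce.
2. Include pricked embryos given a mock inoculation to identify effects of media and handling.
3. After co-cultivation, keep all groups on the same Timentin-containing media without selection.
4. Score adventitious shoots per starting embryo, dish by dish, and check whether the response to inoculation depends on pricking.
5. Accept or reject the tissue on the combined treatment's yield, and assess transgenic yield in a separate run.

Reason: Sparse shoots in clean culture are often taken as the best the tissue can manage. However, wounding and inoculation can interact. In the related oilseed camelina, preliminary evidence indicates that together they can give over twice the shoots of pricking alone, even though inoculation by itself adds nothing.

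Caution: Do not borrow that factor for crambe. Inoculation may lower its yield, and only the combined treatment will tell you.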